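Dear colleague,

A hasty reader, seeing a protein enter mitochondria poorly after precipitation and urea treatment, would blame a weak targeting sequence. Yet strong sequences are the ones that can suffer, probably because the treatment removes the helper proteins they recruit.

The same reader might call macrophages low in the surface protein CD11b after a long, warm enzymatic harvest, when the enzymes have probably trimmed it off. Both mistakes credit the sample with a deficit created by its preparation. That brings me to your thesis plan.

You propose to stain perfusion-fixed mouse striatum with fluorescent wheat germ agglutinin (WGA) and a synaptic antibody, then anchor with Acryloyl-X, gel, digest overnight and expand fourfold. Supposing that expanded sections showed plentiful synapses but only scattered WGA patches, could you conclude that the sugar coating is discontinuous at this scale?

Your digestion and washes correspond to the urea and the harvest, and WGA to the missing material. With few lysines, it probably anchors poorly, so the gaps might only mark lost label.

You couldn't draw that conclusion, since neither the antibody nor bright initial staining vouches for WGA retention. Labs' findings conflict, so measure its integrated signal before and after expansion. Gentler treatment helps those other cases, but cannot supply missing anchors. Start instead with biotinylated WGA, followed by acrylamide-modified streptavidin (try 10–20 µg/mL overnight), which copolymerizes with the gel. After digestion and washing, add about 1 µM biotin-coupled fluorophore. Include a no-WGA control, and see whether the gaps fill in.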